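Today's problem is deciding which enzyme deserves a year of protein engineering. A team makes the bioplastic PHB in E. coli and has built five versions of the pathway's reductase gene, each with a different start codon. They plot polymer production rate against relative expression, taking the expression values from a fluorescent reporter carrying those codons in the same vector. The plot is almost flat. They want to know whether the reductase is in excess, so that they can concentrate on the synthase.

Before interpreting the slope, look at the horizontal axis. Nobody measured reductase. Codon strengths can change severalfold between genes and swap ranks, canonical starts included, despite identical upstream DNA. These five strains might contain similar amounts of enzyme, and then the plot would be flat even if the reductase were limiting.

To make the decision, we need a real range. Inspect the reductase's first codons for a second in-frame start that might sustain expression. Randomize the three bases of its start, check the pool by sequencing, and screen a hundred or so colonies with Nile red. Keep weak, intermediate and strong producers, then sequence and rebuild them. Now quantify reductase protein over a dilution series, along with polymer rate and biomass, always including the parent. If the genes share an operon, measure the neighboring enzymes too.

Replot log production rate against log measured reductase. A slope near zero around the parent's level, across a verified spread of protein, supports spare capacity. A clearly positive slope says the reductase still matters. The synthase needs its own test before it gets that year.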